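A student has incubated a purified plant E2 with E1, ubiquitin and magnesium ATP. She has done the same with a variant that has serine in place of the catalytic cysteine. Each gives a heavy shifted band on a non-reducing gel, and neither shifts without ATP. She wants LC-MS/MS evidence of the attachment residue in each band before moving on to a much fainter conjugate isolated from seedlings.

Trypsin leaves diglycine on the acceptor, so detectable peptide equals starting conjugate multiplied by the fractions surviving heating, electrophoresis, digestion and extraction. Identification requires only that this product exceed the detection limit. Abundant thioesters and oxyesters can therefore be identified even after boiling.

She should digest both bands without thiols or iodoacetamide and search cysteine and serine for +114.0429 Da, checking against ATP-free controls. The surviving fractions are unknown, so this tests her workflow.

Less starting material demands higher survival. She should denature the seedling sample in room-temperature SDS and, if nothing appears, consider three hours of Arg-C Ultra and Lys-C at pH 5, first checking this unproven option on her E2s.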